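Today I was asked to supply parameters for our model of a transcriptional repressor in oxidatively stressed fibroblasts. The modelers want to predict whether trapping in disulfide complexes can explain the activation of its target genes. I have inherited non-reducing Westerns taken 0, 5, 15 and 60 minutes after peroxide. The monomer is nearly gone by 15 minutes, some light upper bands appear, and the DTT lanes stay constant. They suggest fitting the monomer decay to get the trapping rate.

Before fitting anything, I need to measure the complexed fraction by separating the proteins first and reducing them afterwards. The decay curve tracks antibody recognition, and oxidized monomer may stay in place while becoming undetectable. The constant DTT lanes cannot exclude this, since reduction in the tube both unmasks monomer and releases complexes. I could end up modeling nearly complete trapping when only a minority is trapped.

I will run diagonal gels across the time course.

1. I will block free thiols with 100 mM NEM for five minutes before lysing.
2. I will spike each lysate, including the untreated one, with ladder to trace the diagonal, then run it slowly in two non-reducing lanes. Blotting one directly gives the fractional monomer loss, L.
3. The other lane gets cut out and reduced at 65 °C for 15 minutes. I will start at 500 mM DTT and titrate to a plateau, since incomplete recovery would distort the answer.
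4. Each strip goes across a second gel, under reducing buffer, for running and blotting.
5. I will measure the diagonal monomer spot, D, and sum the spots level with it from larger species, C. Any longer exposures must be unsaturated and put on a common scale.

The values to fit are C/(C + D) against time. Subtracting them from L roughly estimates hidden monomer, provided the untreated repressor was all detectable monomer.

For controls, I need unchanged totals in the new reduced lysates and peroxiredoxin 1 dimer falling below the diagonal. I will also compare reduced samples with and without NEM, in case it weakens binding.

The modelers should allow wide bounds, because large complexes may enter gels poorly. Evidence for masking is thin, and it may not apply to our repressor. If I do find a hidden pool, I will know neither its modification nor its activity. For now, I am withholding the trapping rate.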